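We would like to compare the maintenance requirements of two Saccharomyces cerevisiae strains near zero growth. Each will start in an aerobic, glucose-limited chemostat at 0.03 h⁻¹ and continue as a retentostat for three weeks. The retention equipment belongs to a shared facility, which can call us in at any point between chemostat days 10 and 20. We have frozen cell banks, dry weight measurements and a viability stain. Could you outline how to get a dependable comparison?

Pay most attention to that ten-day window. It is tempting to regard all cultures beyond five volume changes as equivalent, but that rule only covers replacement of the medium. In protein-secreting Komagataella phaffii Δflo8 grown on limiting glucose at 0.025 h⁻¹, an 18-day chemostat nearly doubles later retentostat maintenance compared with a 12-day one, and lowers viability and biomass yield. This is not established for your yeast or dilution rate, so assume neither the same penalty nor a harmless wait.

1. Ask for fixed equipment dates, and time inoculation so that you can switch soon after confirming steady state. Volume changes equal dilution rate multiplied by hours, so your day 10 gives 7.2.

2. Give both strains that same duration. Otherwise, a difference in history could look like a difference between strains. Keep it short too, since equally long holds could leave both with high maintenance.

3. If the facility cannot commit, test your longest hold, 20 days, against a prompt switch at 10 days. Use replicate reactors in both groups for each strain.

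4. For that test, inoculate the long-hold group ten days earlier from the same cell bank. Switch both groups on the same day with the same medium lot.

5. Follow dry weight and viable fraction through the retentostat, and multiply them to obtain viable biomass. Fit maintenance from its accumulation, using the balance that glucose consumption equals biomass formation rate divided by maximum yield, plus maintenance multiplied by viable biomass.

6. Compare the differences in maintenance and viability between holds with the spread between replicates.

If the long hold stands out from that spread, base the strain comparison on prompt switches and analyze delayed runs separately. If it does not, proceed within the window you tested, giving the strains you compare matching chemostat durations.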